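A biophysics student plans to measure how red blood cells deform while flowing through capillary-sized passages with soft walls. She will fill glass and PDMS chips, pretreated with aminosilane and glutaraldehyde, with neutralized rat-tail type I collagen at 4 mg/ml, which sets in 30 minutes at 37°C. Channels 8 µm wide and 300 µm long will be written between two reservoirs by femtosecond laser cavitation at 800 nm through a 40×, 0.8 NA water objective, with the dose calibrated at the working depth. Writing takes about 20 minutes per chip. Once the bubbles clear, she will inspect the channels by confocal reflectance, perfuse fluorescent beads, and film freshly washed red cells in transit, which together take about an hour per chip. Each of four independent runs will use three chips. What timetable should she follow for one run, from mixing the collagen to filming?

Collagen that has set after 30 minutes has not necessarily finished assembling. A gel holds its shape as soon as enough fibrils connect, while some collagen may still be dissolved or loosely attached between them. This matters because cavitation makes a channel largely by pushing the network aside. In a young gel, the displaced wall may creep back, and the remaining collagen may form new fibrils across the opening. Losing just 1 µm from each wall turns an 8 µm passage into a 6 µm one, which is a large change for a red cell.

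Would her checks catch this? Confocal reflectance shows fibrils but not dissolved collagen, so a channel could look clear and narrow afterwards. Small beads could slip past strands that would stop a cell. She might then film only the widest channels, or only the most flexible cells, and still collect convincing movies. Also, if she began writing immediately, the three chips would be filmed at quite different stages of maturation, so wall stiffness could vary with their order.

Other worries are already covered. Aminosilane and glutaraldehyde anchor the gel, making detachment unlikely, although they do not mature its interior. Calibrating at the working depth accounts for light lost on the way to the focus, and waiting for bubbles to clear removes gas blockages.

Now consider the arithmetic. Three chips need one hour of writing and three hours of inspection and filming, plus bubble clearance. That fits into the day of casting, but only by using the gel when it is most likely to be changing. An overnight wait costs almost no labour and makes a few hours between chips much less important. I am fairly confident that it will give steadier channels, though the minimum wait for her collagen is uncertain.

She should therefore use two days per run. At about 16:00 on the first day, she mixes the collagen, fills the chips and lets them set for 30 minutes at 37°C. She then fills the reservoirs with buffer and leaves the chips in a humid chamber at 37°C overnight. Next morning she writes from 9:00 to 10:00 and washes the red cells while the bubbles clear. Provided they have gone, she inspects, perfuses and films the chips in writing order at about 11:00, 12:00 and 13:00, keeping the same schedule for all four runs.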